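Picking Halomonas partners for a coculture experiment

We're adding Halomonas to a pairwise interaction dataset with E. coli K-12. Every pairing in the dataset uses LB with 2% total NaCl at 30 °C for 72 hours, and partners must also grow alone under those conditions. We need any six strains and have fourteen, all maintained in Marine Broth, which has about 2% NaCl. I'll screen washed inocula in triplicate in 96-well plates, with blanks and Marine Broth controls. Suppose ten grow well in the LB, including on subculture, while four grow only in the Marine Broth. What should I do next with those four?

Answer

It depends on whether those four could be telling you anything that undermines the other ten. The two media roughly match in NaCl, but Marine Broth also supplies plenty of magnesium, calcium and other sea salts that LB has little of. A requirement for one of these would be an unremarkable explanation, though your screen wouldn't establish it.

That does raise the question of whether the ten are living on minerals they brought with them. Washing removes most of the old broth, but some ions stay bound to cells or stored inside them and could support a few divisions. Your subculture deals with that, because any reserve gets diluted through two rounds of growth. Marine Broth precipitate can also masquerade as turbidity and pellet with the cells, but it can't produce a rising signal again after transfer into fresh LB.

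Could the four be false negatives? Washing can injure salt-dependent bacteria, yet the same washed inocula grew in Marine Broth, so live cells reached the plate. Evaporation over 72 hours can concentrate salt in outer wells, but that is a poor explanation for triplicate failures in such a salt-tolerant genus. Even if one strain was wrongly rejected, you've only lost a candidate you didn't need.

The remaining consideration is that dropping them selects for Halomonas that do well in LB. That would matter if you were surveying the genus, but you need any six, and growth alone in this medium is the dataset's entry requirement. Rescuing them with supplements would change conditions for E. coli too and break comparability with the existing pairings, while adapting them would take time and give you altered strains.

So I'd do no further experiments on the four. Record them as not growing in LB with 2% NaCl under your screening conditions and leave them in the collection. Pick six of the ten and start the cocultures. With four qualified spares, I'm very confident you can move on.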